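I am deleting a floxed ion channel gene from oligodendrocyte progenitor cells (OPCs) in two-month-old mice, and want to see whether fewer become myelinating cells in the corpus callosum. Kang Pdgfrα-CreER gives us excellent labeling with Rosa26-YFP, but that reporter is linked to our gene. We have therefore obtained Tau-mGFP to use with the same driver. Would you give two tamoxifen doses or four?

Neither dose is likely to work with that pairing. Kang with Tau-mGFP can yield GFP so widespread that cells cannot be identified at one week or one month, even after a lone injection. Use Rivers Pdgfrα-CreERT2 instead, expecting a subset of OPCs and their offspring to be green. This caution rests on little evidence, so inspect pilot sections at both times. Because Rivers reaches only about half of OPCs, it may dilute your phenotype. Confirm it in Kang mice without Tau-mGFP by giving EdU and counting new EdU-positive, CC1-positive oligodendrocytes.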